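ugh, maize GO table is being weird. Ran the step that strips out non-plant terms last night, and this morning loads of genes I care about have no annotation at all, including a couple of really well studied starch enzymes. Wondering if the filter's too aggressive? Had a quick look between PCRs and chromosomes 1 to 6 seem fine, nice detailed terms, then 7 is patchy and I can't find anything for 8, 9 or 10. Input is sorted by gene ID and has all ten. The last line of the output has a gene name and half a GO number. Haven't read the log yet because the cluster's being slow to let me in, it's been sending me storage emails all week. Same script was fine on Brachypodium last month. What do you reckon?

It sounds like the output was cut off mid-write, most likely because you hit your storage quota. A filter wouldn't leave half a GO number, and with sorted input, a job dying in chromosome 7 explains why 8 to 10 are missing. Leave the filter settings alone for now.

Once you're in, read the end of the log and run sacct -j JOBID --format=JobID,State,ExitCode,Elapsed,MaxRSS if the cluster uses SLURM. "Disk quota exceeded" or "No space left on device" confirms storage, and you can check those emails while you wait. Clear some space or write to scratch, checking the file count quota and temporary directory too. If it says TIMEOUT or OUT_OF_MEMORY instead, double the time or memory, as maize may need more than Brachypodium did. If the job finished cleanly and you're looking at a downloaded copy, compare its size with the cluster's, as the transfer may have failed.

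Rerun from the original input, after checking that it also ends in a complete line. Have the script write to a temporary name and rename it only on success, so a partial file can't pass for a finished one. Then compare gene counts per chromosome before and after filtering, and look up your starch enzymes. If they're still missing from a complete run, check that they have terms in the input and that the IDs use the same assembly version, then see which rule removed them.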